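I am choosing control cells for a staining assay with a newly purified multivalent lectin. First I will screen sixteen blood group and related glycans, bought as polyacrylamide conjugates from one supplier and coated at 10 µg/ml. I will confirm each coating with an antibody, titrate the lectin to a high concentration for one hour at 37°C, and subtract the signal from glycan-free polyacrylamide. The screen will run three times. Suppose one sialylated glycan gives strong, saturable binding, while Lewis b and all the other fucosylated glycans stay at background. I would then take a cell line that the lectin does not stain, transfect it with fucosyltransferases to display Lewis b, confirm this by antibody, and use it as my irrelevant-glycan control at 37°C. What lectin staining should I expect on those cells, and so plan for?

The strong, saturable binding to one glycan shows that my lectin is active and can recognise a polyacrylamide conjugate. The antibodies rule out empty wells, and the titration and three repeats make an unlucky concentration or a failed run unlikely. Both assays are at 37°C, so I am not carrying a negative result into colder conditions that might strengthen weak binding.

What the plate shows, though, is how much lectin remains after washing. Individual lectin contacts with sugars are often weak and brief, and a multivalent protein stays attached by making several at once. A Lewis b well could therefore be blank because the lectin cannot recognise the sugar, or because the spacing and linker prevent enough simultaneous contacts. A high-affinity antibody could bind in either case, and so could the lectin to a much better sialylated ligand. Adding more lectin would not prevent its loss in the wash. The polymers are multivalent, which is some reassurance, but coming from one supplier they probably share a design, so the other fucosylated negatives are not independent tests of presentation.

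On a transfected cell, Lewis b may be abundant, carried on longer chains, and free to cluster in the membrane. Weak contacts that failed on the plate could then hold the lectin firmly. The fucosyltransferases will also modify other acceptors, potentially producing structures outside my sixteen. The unstained parent line cannot exclude either possibility, since it lacks the very glycans I am adding. If the transfectants stained and I had assumed them irrelevant, I would mistake real recognition for nonspecific background, then subtract it or dilute the lectin until I lost genuine signal.

Little or no staining is still my best guess, but only with moderate confidence, and I must plan for a real positive. Before adopting these cells, I will stain them beside mock-transfected cells at my working concentration. If they match, I have my control. If they are brighter, I will treat that as possible fucose-dependent binding and use the parent line instead.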